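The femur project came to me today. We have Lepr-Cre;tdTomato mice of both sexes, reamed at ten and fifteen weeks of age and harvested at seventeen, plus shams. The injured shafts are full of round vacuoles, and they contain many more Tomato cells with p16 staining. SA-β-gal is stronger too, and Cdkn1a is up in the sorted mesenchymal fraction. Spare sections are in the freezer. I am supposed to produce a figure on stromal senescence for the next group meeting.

The quick route would be to count p16/Tomato double positives and put the qPCR beside them. But those vacuoles are probably adipocytes, and adipocytes made from Lepr stroma keep Tomato. After repeated injury they are the likeliest source of both stains, and a nucleus squeezed against a lipid droplet can pass for a stromal neighbor. I could end up plotting a change of fate as stromal senescence.

The qPCR will not protect me. That fraction is a mixture, and most mature fat cells never survive the preparation, so it samples different cells from my sections.

Here is what I need to do.

1. I will co-stain each marker with perilipin and LepR antibody, using neighboring sections if I run out of channels. I will follow each positive nucleus through a z-stack to see whose it is. Everything else depends on this.
2. I will classify every Tomato cell as an adipocyte, a perilipin-negative LepR-positive stromal cell, or something else.
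3. For each mouse and class, I will count all cells, N, and positive cells, P, per marrow area. P/ΣP gives the class's share of the signal, and P/N gives its rate.
4. I will compare N and rate with shams, separately by sex, since females can accumulate more fat and positive cells. More adipocytes at the same rate means the composition changed. I need at least a higher stromal rate to argue for stromal senescence.
5. If we can get separate p16-creER reporter mice, I will repeat the injuries, give tamoxifen two days before harvest, and stain for perilipin and LepR.

For now, my slide will say that senescence-associated markers increased in Lepr-lineage cells, probably in adipocytes. Support for that expectation is thin, so my counts must decide. Even if it holds, a stromal minority could be senescent, and I will not have shown that the adipocytes are functionally senescent or hinder repair. Unstained stroma might also regenerate poorly, which calls for separate colony and osteogenesis assays.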